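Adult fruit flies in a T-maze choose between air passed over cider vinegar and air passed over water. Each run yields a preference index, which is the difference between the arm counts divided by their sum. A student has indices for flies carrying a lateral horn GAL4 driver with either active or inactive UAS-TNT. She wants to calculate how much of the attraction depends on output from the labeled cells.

Each index arises from baseline attraction plus everything the fly's genotype changes. Let B be the mean for inactive TNT alone, D the driver's own effect, A the active strain's own effect, and N the effect of silencing. If these add, the expected means are as follows.

- Inactive TNT alone gives B.
- Active TNT alone gives B + A.
- Driver with inactive TNT gives B + D.
- Driver with active TNT gives B + D + A + N.

Her comparison therefore measures A + N. Crossing each TNT line to the background strain supplies A, so N = (driver with active − driver with inactive) − (active alone − inactive alone).

In larvae, limited evidence suggests that A can be negative despite backcrossing and a saturating dose. For adults, she must measure it.

Because additivity may fail in impaired animals, she should first bring A near zero by fixing the lowest vinegar concentration that attracts all three controls robustly and similarly. She then runs all four genotypes together and estimates N, with a confidence interval, as the two-way ANOVA interaction. A requirement at that dose also demands that silenced flies fall significantly below both driver with inactive TNT and active TNT alone.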